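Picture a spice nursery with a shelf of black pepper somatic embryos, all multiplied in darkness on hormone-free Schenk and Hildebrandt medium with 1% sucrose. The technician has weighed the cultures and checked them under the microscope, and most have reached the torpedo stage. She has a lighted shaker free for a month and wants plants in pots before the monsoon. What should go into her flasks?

She should use hormone-free liquid Schenk and Hildebrandt medium with 30 g/L glucose and no sucrose at all. In black pepper, the sugar supplied while embryos become plantlets largely decides their roots. On 3% sucrose they keep proliferating and give glassy plantlets with weak taproots, and she could lose about half in hardening, even after rooting them on charcoal medium. Glucose builds thick, branched taproots, so she can pot directly at about thirty days and expect nearly all to live. The evidence comes from one laboratory, so she should follow both sugars through hardening before scaling up.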